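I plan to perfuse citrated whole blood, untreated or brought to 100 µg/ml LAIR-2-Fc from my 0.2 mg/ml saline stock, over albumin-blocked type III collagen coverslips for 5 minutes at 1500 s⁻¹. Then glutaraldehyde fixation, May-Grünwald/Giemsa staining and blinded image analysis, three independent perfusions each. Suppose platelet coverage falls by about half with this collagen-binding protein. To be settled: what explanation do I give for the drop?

The attractive explanation is that LAIR-2-Fc occupies collagen and obstructs the binding of von Willebrand factor or platelet GPVI. At 1500 s⁻¹, platelet capture depends strongly on collagen-bound von Willebrand factor, so the mechanism is reasonable. First, however, the two blood samples must be otherwise comparable.

Reaching 100 µg/ml from a 200 µg/ml stock requires the stock to make up half the final volume. The treated sample is therefore one part blood to one part saline, while the untreated sample is whole blood. Platelet count, plasma von Willebrand factor and haematocrit are all halved, with haematocrit falling from roughly 40–45% to just over 20%. Red cells drive platelets towards the wall, so delivery to the collagen suffers both from fewer platelets and from weaker margination. The lower viscosity also reduces wall shear stress at the same shear rate. Together, these changes could readily halve five-minute coverage, or reduce it further, with no active protein present.

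The Fc portion or the added protein load could also affect adhesion, but this is a much smaller concern. Even diluted blood contains several milligrams of IgG per millilitre and far more total protein, so another 0.1 mg/ml is unlikely to halve adhesion nonspecifically.

The drop should not be attributed to LAIR-2 on this design, because the twofold dilution of the blood is sufficient to explain it. Genuine inhibition may exist, but this comparison cannot reveal it. The stock should be concentrated to roughly 2–5 mg/ml, so that it contributes only 2–5% of the volume, and controls should receive the same volume of saline, ideally also with an irrelevant Fc protein at matched molarity. Alternatively, the coverslips can be pretreated with LAIR-2-Fc or control protein and then perfused with undiluted blood. A reduction that persists under matched conditions would support blockade of collagen by LAIR-2.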